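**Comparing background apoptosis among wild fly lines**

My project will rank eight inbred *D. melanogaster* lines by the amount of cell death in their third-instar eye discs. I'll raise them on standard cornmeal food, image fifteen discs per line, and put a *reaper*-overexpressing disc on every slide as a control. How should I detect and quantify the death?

**Best answer**

All the differences you care about lie in a range that your control never tests. When quantities fall below a method's floor, they look alike, however well it measures large ones. Your eight lines could thus appear uniformly free of death beside a convincing *reaper* disc.

In particular, anti-cleaved Caspase-3 can stain induced apoptosis strongly without capturing the normal level. Anti-cleaved Dcp-1 may recover the missed cells, which lie just in front of the furrow. Reports are inconsistent for unknown reasons, so try it on a few discs per line before committing.

Begin at 1:200 and add phalloidin. On confocal maximum projections, draw around the eye field anterior to the furrow and take the proportion of Dcp-1-positive pixels, with the same acquisition and threshold throughout. If every line is nearly blank, report that the stain couldn't rank them, since it wouldn't prove that they lack apoptosis.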